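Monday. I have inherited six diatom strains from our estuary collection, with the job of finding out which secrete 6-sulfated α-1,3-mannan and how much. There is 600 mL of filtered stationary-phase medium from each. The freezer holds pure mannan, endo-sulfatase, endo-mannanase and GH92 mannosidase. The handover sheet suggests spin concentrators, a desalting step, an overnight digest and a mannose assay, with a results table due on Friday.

What would a blank mean if I followed that sheet? Very little. The concentrators will keep every large polymer, and working enzymes can do nothing at all in such exudate. Fucans might bind them, though nobody has pinned down the inhibitor and the evidence is slim. I could end up calling a good producer negative.

So anion exchange comes first. I will load 200 mL per strain, which can be enough for a strong producer. My starting conditions are a 1.35 M NaCl wash and a 2.5 M elution. These strains are untested, so I will collect salt steps, acid-hydrolyse a little of each, and follow the mannose. Then I will desalt the fractions I keep.

Each digest gets the three enzymes in excess, at 0.01–0.1 mg/mL, in 10 mM MOPS at pH 7.5 with 0.5 M NaCl, plus sea salts for calcium. A matching tube gets heat-inactivated enzymes.

The suggested assay needs changing too. The product will be mainly mannose-6-sulfate, and measuring free mannose would take a second, exo-acting sulfatase that I do not have. I will measure reducing sugars with PAHBAH. Fluorophore-assisted electrophoresis can confirm a ladder after the first two enzymes and the sulfated monomer after GH92.

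For amounts, I will subtract the control and read against digested pure mannan. A known quantity also goes over the column, and I expect about 80% back. Culture concentration is the mass in the eluate divided by (fractional recovery × 0.2 L). I will not use preparative yield, which can badly understate it.

Every negative gets a pure mannan spike, with the same spike in buffer. If the sample gains less, I purify further and enter "inconclusive". Only a purified sample with good spike recovery earns "not detected", and that covers only this type of mannan.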